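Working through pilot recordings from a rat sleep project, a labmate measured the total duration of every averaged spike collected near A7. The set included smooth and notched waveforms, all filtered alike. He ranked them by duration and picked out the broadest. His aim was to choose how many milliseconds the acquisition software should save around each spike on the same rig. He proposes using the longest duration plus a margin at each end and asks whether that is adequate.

His approach is sound. Ranking by width causes trouble when it is used to identify noradrenergic cells, since uniformly slow ordinary spikes can last just as long. That job calls for onset-to-trough time divided by onset-to-zero-crossing time, with candidates lying above roughly 1.7.

Here he is sizing a storage window and assigning no cell types, so absolute duration is exactly the quantity he needs. He should keep the proposed window, align it to the trigger, and confirm that saved spikes begin and end at baseline.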